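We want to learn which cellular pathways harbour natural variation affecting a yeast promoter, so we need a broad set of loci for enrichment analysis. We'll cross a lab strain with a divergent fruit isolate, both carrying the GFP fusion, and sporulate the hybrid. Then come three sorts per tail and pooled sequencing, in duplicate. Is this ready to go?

One thing concerns me: you want individual contributions, but will be selecting them in bundles. A bundle's response understates any member whose companions are idle or contrary. Searches for regulatory motifs suffer from this when a factor important in one cell type disappears among variants from an entire tissue.

Your bundles are the long parental tracts left by one meiosis. Tracts containing both increasing and decreasing alleles may scarcely move in either duplicate, so pathways could look uninvolved simply because their loci went undetected.

I'd intercross first. Opposed neighbours probably mask a good share of polygenic variation, so this can lengthen your list as well as shorten each interval. Mate the spores randomly in bulk, sporulate, and repeat, with large populations and no selection until three meioses are complete. If the schedule is tight, sort just once, because later sorts mostly add confidence to peaks already exposed. The benefit hasn't held in every lab, so carry a one-meiosis sample through the same sorting and see which population gives more peaks shared between duplicates.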